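A reproductive biologist would expect a replacement implantation signal to work on the day that it normally appears. In mice with deficient uterine glands and weak progesterone responses, however, the uterus becomes ready late, so punctual treatment falsely suggests that rescue is impossible. Holding an impaired system to a healthy timetable confuses delay with incapacity.

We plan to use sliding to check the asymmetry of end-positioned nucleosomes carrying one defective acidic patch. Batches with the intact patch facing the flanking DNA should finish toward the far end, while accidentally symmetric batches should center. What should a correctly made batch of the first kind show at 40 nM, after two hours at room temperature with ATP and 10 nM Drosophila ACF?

This check also allows a defective substrate only the normal time. The two-hour reading matches the punctual dose, and travel past the center matches the late uterine response. Expect a centered band, which could get a good batch discarded as symmetric.

With limiting ACF, that intermediate takes overnight to days to move on, probably because equilibration is slow. Never call a batch symmetric from an early plateau.

1. Sample during the first hour, then at 4, 17, 48 and 90 hours.
2. Run 100 nM ACF alongside, sampling from 15 seconds.
3. Keep wild-type and no-ATP controls throughout.
4. Pass the batch when its band rises and then falls at both enzyme concentrations.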